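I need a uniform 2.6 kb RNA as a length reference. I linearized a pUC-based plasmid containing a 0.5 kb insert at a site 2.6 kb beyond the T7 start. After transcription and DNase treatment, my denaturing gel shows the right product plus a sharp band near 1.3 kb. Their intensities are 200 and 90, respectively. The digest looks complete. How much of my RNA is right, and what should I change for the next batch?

Calling this preparation 69% full length would overstate the share of correct molecules, because staining follows mass. Divide intensity by length: S = 90/1.3 and F = 200/2.6. The short fraction, S/(S + F), is nearly half.

The likely cause is the pUC origin, which can stop T7 polymerase without being annotated as a terminator. Redigesting or amplifying the same region should leave that stop intact.

First, check whether the point 1.3 kb downstream of the start lies within the origin. The precise stop is not established, so a match is only suggestive. Inserting DNA ahead of it should lengthen the short band equally, whereas a more distant cut should leave that band unchanged.

Then rebuild so that all 2.6 kb precede the origin. If its near edge is at 0.9 kb, add at least 1.7 kb of insert and end the template at 2.6 kb. Make sure there is only one T7 promoter, and repeat your gel on a small, DNase-treated reaction to catch any stops in the added DNA.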